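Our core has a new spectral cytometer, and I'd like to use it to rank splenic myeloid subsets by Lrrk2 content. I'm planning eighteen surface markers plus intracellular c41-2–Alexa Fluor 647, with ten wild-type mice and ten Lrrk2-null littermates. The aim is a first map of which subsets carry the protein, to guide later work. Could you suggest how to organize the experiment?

Native Lrrk2 in mouse spleen is too scarce for this conjugate to distinguish wild types from nulls, even though it recognizes the protein. I wouldn't rely on spectral unmixing to change that. Run an antibody titration on your instrument with three mice of each genotype, adding WT-Lrrk2 BAC splenocytes to prove that staining works. If only those separate, build the map in BAC animals, subtracting same-run null medians subset by subset. Call it an overexpression map, since native rankings could differ. Hold the twenty-mouse order until that small run is done.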